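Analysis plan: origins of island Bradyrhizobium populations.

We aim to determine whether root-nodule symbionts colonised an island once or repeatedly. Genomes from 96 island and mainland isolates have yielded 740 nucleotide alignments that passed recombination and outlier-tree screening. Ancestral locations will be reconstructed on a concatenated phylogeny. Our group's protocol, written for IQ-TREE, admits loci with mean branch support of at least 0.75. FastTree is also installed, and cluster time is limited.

Locus scoring will stay in IQ-TREE, even if the run takes several times longer. FastTree reports much higher SH-like supports than IQ-TREE's SH-aLRT on the same scale. Reusing 0.75 with it could leave the colonisation analysis resting on an almost unfiltered matrix.

Each locus will receive one core and the command `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. To save time, we may narrow the candidate models with `-mset`. We will sum the internal branch supports, divide by the number of internal branches, counting those with zero support, and divide again by 100. We will plot these scores and retain loci reaching 0.75.

The retained loci will be concatenated and analysed in IQ-TREE with model selection and several independent searches. Because support filtering is not established to improve species-tree accuracy, we will also reconstruct colonisation on a tree from all 740 loci. Matching answers will carry little weight if few loci were excluded. Our report will give the program, models, cutoff and fraction retained.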